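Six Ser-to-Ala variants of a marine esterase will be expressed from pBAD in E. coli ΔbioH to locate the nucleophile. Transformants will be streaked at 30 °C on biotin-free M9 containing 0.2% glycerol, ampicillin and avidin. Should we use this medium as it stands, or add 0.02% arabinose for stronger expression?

Both options assume that one substitution abolishes function. Things nominally switched off often work faintly, and numbers can make up the difference. A high-copy T7 plasmid, for instance, can yield useful protein without its dedicated polymerase, possibly because the host's substitutes.

Here arabinose multiplies the enzyme about fiftyfold, while each cell requires only a few hundred biotin molecules. Even the nucleophile mutant could then grow and be overlooked, so prefer the medium as it stands.

1. Streak the variants, wild type and empty vector without arabinose, and confirm viability on biotin.
2. Score there if the wild type grows well and the vector fails. If the wild type needs inducer, use the minimum.
3. Compare with a 0.02% arabinose plate, reading growth only upon induction as consistent with nucleophile loss.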